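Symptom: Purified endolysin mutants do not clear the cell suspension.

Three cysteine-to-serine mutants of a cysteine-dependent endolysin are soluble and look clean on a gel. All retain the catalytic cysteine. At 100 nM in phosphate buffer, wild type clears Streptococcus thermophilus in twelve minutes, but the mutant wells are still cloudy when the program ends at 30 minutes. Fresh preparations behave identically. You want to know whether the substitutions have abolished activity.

Possible cause: The reader may have stopped before lysis began. Impaired endolysins can show an hour or more of apparent inactivity, followed by a steep drop and eventual killing close to that of wild type. Wall damage may need to build up before cells burst, although this is unproven.

What to do:

1. Reset the program to three hours or more. This is the change that matters most. Extend it if the traces have not bottomed out.
2. Load cells at an OD of about 0.6 and keep all four proteins at 100 nM, as the delay varies with dose. Take readings every minute, more often early on if wild type is poorly sampled, with a short shake every five minutes.
3. Duplicate the wells with 10 mM DTT, and follow cells without enzyme in both buffers. DTT in the reaction can alter the delay even for pre-reduced protein, so improvement does not establish that your stock was oxidized.
4. Correct each trace for its control's decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 is the top plateau, A2 the bottom, t0 the halfway time and τ the width parameter. Distrust any fit lacking a bottom plateau.
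5. Tabulate lag (t0 − 2τ) and maximal rate ((A1 − A2)/(4τ)) in separate columns beside wild type. Where the drop is immediate, enter "unresolved" for lag and use the steepest measured slope.
6. Check differences in final OD against the raw data, because the correction can introduce them.
7. Plate treated and untreated cells at roughly one and three hours. Killing that appears only in the second sample indicates delayed activity.

If the wells stay cloudy: Report no lysis at 100 nM within the time recorded. Support for three hours is narrow, and some endolysins need far less, so base future run lengths on when your last mutant finishes.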